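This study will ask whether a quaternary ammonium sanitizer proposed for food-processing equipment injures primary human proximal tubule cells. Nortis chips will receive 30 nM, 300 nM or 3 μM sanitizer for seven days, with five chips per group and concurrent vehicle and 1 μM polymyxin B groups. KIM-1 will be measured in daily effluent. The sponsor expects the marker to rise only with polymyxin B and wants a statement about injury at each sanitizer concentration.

The sanitizer belongs to the same chemical class as C14 benzalkonium chloride, which can kill primary cells in these chips without clearly raising KIM-1. Whether this sanitizer does so must be checked. A polymyxin B response cannot validate a negative result for it, so every concentration will be judged on cell counts together with the marker.

**Staining.** After the last effluent collection, each chip will be perfused luminally at 5 μL/min for 20 minutes with PBS containing calcium, magnesium, 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342. A 10-minute incubation at 37 °C will follow.

**Counting.** Hoechst-stained nuclei and ethidium-positive dead cells will be counted in at least three randomly chosen, equally sized regions per tubule. Percent viability will equal 100 × (nuclei − dead cells) / nuclei. Total nuclei will be analyzed as a separate outcome, because detachment removes cells before they can be stained.

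**Comparisons.** Regions will be pooled within each chip, giving five replicates per group. Viability, total nuclei and the KIM-1 time course will each be compared with vehicle and reported with confidence intervals.

**Exposure.** Parent compound and metabolites will be quantified by LC–MS/MS in inlet medium and effluent. Benzalkonium can be undetectable in effluent, possibly through cell uptake or binding to plastic, so a cell-free chip will be used to estimate how much sanitizer the device removes.

**Disagreement between readouts.** Excess death or reduced nuclei will count as injury even with flat KIM-1. Effluent from affected chips will be spiked with KIM-1 to test assay recovery.

**Reporting.** Conclusions will concern the chips and will not be presented as evidence of harm in people. A concentration will be reported as causing no detectable injury only when marker and counts are both negative and exposure is confirmed. Negative readouts without confirmed exposure will be reported as inconclusive.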